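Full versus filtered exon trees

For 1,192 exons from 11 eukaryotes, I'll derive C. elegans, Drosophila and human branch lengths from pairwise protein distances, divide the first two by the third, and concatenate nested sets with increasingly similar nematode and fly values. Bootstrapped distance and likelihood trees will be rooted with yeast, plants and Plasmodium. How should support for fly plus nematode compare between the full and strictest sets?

The main force acting on your full set is the long C. elegans branch. Yeast, plants and Plasmodium are all distant outgroups, and imperfectly modelled repeated substitutions tend to pull the nematode towards them, leaving fly with the chordates. A large concatenation can give that arrangement high bootstrap support because the bias is systematic. Keeping exons where the nematode evolves more like the fly should weaken the attraction.

It is fair to ask whether the filter itself manufactures fly plus nematode by selecting short distances between them. With three-taxon branch lengths, however, the nematode branch minus the fly branch equals the nematode–human distance minus the fly–human distance. The nematode–fly distance cancels from that difference and enters only through the scaling. You are selecting exons where both are similarly far from human, which does not require them to resemble each other. Both could still be fast relative to human, but their mutual attraction would have to outweigh the pull of much longer outgroup branches. That is unlikely to drive the trend, and you can check it by seeing whether support persists where both ratios are nearest one.

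Filtering also removes sites, so a very small final set could lose resolution. That may flatten or slightly reverse the trend at the strictest cutoff, but it is unlikely to push support back to the level in a full set that actively favours the competing tree.

I would expect support for fly plus nematode to be substantially higher in the strictest set. The full set will probably give it little support and favour fly plus chordates, the Coelomata arrangement, while the filtered sets should shift towards Ecdysozoa. Likelihood trees will probably make that shift earlier than distance trees, with the final bootstrap value depending on how much sequence remains.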